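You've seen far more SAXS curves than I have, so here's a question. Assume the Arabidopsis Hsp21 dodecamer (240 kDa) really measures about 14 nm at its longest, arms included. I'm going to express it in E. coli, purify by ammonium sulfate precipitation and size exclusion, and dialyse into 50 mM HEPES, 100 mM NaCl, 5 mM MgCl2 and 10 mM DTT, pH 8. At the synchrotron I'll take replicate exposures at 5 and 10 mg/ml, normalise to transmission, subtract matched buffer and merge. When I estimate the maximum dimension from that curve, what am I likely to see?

The maximum dimension comes from where the pair-distance distribution falls to zero, so it depends heavily on the lowest angles. For a 14 nm particle, the data should extend below about 0.22 nm⁻¹, which is routine at a synchrotron. The question is whether anything in this sample would distort that region.

Interparticle repulsion could depress the low-angle intensity and shorten the estimate. At 10 mg/ml, the dodecamer is about 42 μM, giving a mean spacing of roughly 34 nm and an effective volume fraction of roughly 2%. The buffer screens charge over less than 1 nm. A rough excluded-volume estimate gives a 10 to 15% loss of forward scattering at 10 mg/ml, half that at 5 mg/ml, and only a few percent off the apparent size. Losing several nanometres would require much stronger interactions than these conditions suggest.

Aggregation, whether already present or caused by the beam, would instead add a long tail, and a few percent by mass of large clusters could matter. However, Hsp21 is a soluble oligomer, size exclusion removes aggregates left by precipitation, and 10 mM DTT helps limit radiation damage. Replicate exposures would reveal progressive damage, while the two concentrations would reveal concentration-dependent association. Nothing here makes substantial aggregation the expected outcome.

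The flexible arms contribute few of the longest distances, so the distribution will approach zero gradually. This blurs the endpoint by roughly a nanometre, but the arms carry enough of the mass to be seen.

The likely result is therefore a maximum dimension close to 14 nm, roughly 13 to 15 nm, from a broadly bell-shaped distribution with a modest tail. The plan is sound. If the scaled curves differ slightly at low angles, the merge should use the 5 mg/ml data there and the 10 mg/ml data at higher angles.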